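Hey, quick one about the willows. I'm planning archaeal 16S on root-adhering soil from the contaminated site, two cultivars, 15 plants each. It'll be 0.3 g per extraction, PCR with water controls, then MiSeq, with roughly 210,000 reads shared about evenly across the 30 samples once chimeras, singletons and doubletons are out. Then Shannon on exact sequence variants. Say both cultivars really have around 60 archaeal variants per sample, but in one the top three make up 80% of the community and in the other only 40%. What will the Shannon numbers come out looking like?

You'll have about 7,000 reads per sample, so is that enough to see the rare variants? Even in the more dominated cultivar, the remaining 57 share about 1,400 reads, or roughly 25 each. An uneven tail might lose a few to sampling or filtering, but those contribute almost nothing to Shannon. The sampling bias is roughly 0.004, so depth is fine.

Using natural logs and assuming even shares within the top three and within the rest, the 80% cultivar gets 1.06 from its dominant variants and 1.13 from the others, totalling about 2.2. The 40% cultivar gets 0.81 plus 2.73, or about 3.5. Those are ceilings, and realistic unevenness will pull both down a few tenths.

Expect roughly 1.8–2.2 for the 80% cultivar and 3.1–3.5 for the 40% one, multiplied by 1.44 if your software uses base two. With 15 plants each and ordinary plant-to-plant scatter, that gap of about 1.3 should be obvious, reflecting greater evenness at essentially the same richness.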